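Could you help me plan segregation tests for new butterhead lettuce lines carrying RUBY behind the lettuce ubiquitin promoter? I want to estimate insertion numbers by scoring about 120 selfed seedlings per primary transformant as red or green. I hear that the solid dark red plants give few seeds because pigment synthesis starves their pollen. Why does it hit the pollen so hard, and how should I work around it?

Expect only 0–50 selfed seeds from those plants. Some of the fault is male, as they accept wild-type pollen but fail as donors. Starvation, however, is only a hypothesis. Strong expressers just out of culture might simply be subfertile in both sexes.

Keep patchy lines too. For dark plants, rinse off their own pollen, apply wild-type pollen, and count early seed set, since crossed families may also be small. One locus predicts 1:1 carriers to noncarriers, and two unlinked loci predict 3:1. Genotype green seedlings, and score crossed and selfed families separately.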